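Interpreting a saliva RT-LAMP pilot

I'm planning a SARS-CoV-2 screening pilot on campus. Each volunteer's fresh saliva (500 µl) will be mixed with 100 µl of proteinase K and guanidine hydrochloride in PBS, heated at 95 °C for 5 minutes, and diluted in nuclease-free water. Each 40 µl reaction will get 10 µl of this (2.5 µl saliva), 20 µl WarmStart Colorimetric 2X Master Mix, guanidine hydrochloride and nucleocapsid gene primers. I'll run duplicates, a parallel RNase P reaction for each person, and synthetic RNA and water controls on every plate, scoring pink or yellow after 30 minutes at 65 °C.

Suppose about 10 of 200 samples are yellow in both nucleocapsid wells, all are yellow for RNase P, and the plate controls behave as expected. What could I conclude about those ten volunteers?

You could call those ten presumptive positives needing confirmation, but you could not conclude that they are infected. Some or all might simply have acidic saliva.

This master mix reports amplification through phenol red, which turns yellow as DNA synthesis releases protons, so it is deliberately very weakly buffered. Saliva varies in acidity and buffering capacity, and at about 6% of the reaction volume, the more acidic samples can shift the colour without amplification. Your preparation does little to prevent this. Water neutralizes nothing, and ordinary PBS would contribute only roughly 2 mM phosphate to the lysate, less than saliva's own buffering. Just one sufficiently acidic sample in twenty would explain your whole result.

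The controls cannot separate these possibilities. Duplicates share the same saliva, so both would turn yellow. RNase P wells would be yellow from either acid or amplification, and the synthetic RNA and water controls contain no saliva.

Photograph the plates after adding samples and before incubation, and treat any well already orange or yellow as invalid. Also incubate a no-primer reaction for each person, which should stay pink. To reduce invalid results, add a small, titrated amount of sodium hydroxide during preparation, checking that spiked saliva still amplifies.

A sample that starts pink and turns yellow only with primers is good evidence of amplification. Refer all ten volunteers for RT-qPCR before reporting infections or a 5% prevalence.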